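A summary figure can stay almost still while one of the things it summarises changes drastically. In suspensions of finely milled drug, a few crystals can grow into long needles, probably fed by smaller ones dissolving. Average particle size barely moves, because tiny particles still predominate and needles can escape sampling. Formulators need a microscope to catch the change.

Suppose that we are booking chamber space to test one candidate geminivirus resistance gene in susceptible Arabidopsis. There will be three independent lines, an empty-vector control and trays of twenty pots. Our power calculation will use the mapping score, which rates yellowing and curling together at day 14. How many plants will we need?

That calculation rests on a blended measurement, whose steady component will shrink the apparent effect. Curling could dominate the score as the tiny particles dominate the average, leaving a change in yellowing as unnoticed as the needles. We might book hundreds of pots to chase a small difference, or give up. Unlike the needles, though, yellowing is in plain view and needs only its own column.

One gene can largely prevent yellowing and lower viral load at least tenfold, yet leave plants nearly as curled as controls. Start with ten plants per line, enough to reveal large effects, plus mocks. Score each symptom separately from 1 to 5 against susceptible controls, without demanding the donor's health, and measure viral DNA by qPCR. Then size the repeat on whichever symptom responds, naming it in advance.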